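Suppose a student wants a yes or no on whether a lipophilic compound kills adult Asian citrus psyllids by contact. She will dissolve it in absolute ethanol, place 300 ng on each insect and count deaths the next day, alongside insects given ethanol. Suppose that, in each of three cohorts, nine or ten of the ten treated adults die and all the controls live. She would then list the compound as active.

**1. When can an ethanol vehicle give the wrong verdict, and could it do so here?**

It can mislead when few insects die. A lipophilic insecticide may appear to do nothing to psyllids unless it is applied with a surfactant. VU041, for example, is over ten times more potent topically in this species when the droplet contains 0.01% Tween-80. Poor kill in solvent alone is therefore insufficient grounds for rejecting a compound.

Here, however, almost every treated insect dies and the controls survive. The student is asking only whether the compound works. Even if a surfactant made it more potent, her answer would still be yes, so ethanol is adequate.

**2. How should she carry out the test and calculate the result?**

She dissolves the compound at 1.5 mg/mL in absolute ethanol, chills the adults and places 200 nL on each abdomen, which delivers 300 ng. She treats ten insects in each of three cohorts. Each cohort has its own controls, chilled and handled identically and given 200 nL of ethanol. At 24 hours she counts the dead in every group and confirms that control mortality is below 10%.

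Corrected mortality is (T − C)/(1 − C), where T is the proportion of treated insects dead and C is the proportion of controls dead. With no control deaths, the correction leaves the supposed mortality at 90–100%.

**3. What may she conclude, and must she repeat the work in another vehicle?**

She may conclude that 300 ng in ethanol kills these adults by contact. A single dose does not measure potency, but she is making no claim about that, and repeating the test with Tween-80 would add nothing to her decision. She should record the dose, vehicle and scoring time, and list the compound as active.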